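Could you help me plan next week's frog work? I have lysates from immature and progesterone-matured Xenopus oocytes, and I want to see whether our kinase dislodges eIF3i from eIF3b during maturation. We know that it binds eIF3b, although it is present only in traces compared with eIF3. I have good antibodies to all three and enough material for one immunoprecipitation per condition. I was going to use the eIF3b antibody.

Use your kinase antibody for that one precipitation, provided it recognizes the protein at both stages. With eIF3b as bait, nearly everything recovered would be kinase-free eIF3, masking whatever happens to the trace amount you care about.

Load as much lysate as you can, reserving some for inputs and an IgG control. Blot for all three proteins, then divide eIF3i by eIF3b and eIF3b by kinase. If maturation reduces only the first value, the eIF3 on your kinase is depleted of eIF3i. If it reduces only the second, the kinase has let go of whole complexes.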